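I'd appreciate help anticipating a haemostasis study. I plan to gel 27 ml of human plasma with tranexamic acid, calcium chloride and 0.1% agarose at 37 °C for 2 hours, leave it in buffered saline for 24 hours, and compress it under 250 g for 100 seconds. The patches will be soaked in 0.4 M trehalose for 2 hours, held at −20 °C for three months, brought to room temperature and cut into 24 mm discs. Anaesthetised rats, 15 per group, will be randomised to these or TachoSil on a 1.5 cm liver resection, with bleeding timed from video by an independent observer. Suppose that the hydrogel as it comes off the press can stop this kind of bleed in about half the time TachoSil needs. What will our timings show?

We know how the gel performs off the press, but the rats receive a stored patch, so let's ask what could change in between. The main concern is ice, which could coarsen or tear the mesh. At −20 °C the concentrated trehalose phase is not fully glassy, so some crystal growth over three months is possible. However, we have already compressed out much of the water, and two hours is roughly enough for trehalose to penetrate a sheet a millimetre or two thick. That should limit the damage, and fibrin is a robust network, protected here from enzymatic breakdown during preparation by tranexamic acid.

Could we lose clot-promoting activity instead? The gel has already clotted and spent 24 hours in saline, so its performance is unlikely to depend on labile soluble factors. It mainly provides a conforming seal and a fibrin surface for the rat's own platelets and coagulation system, both of which should survive freezing. To erase the advantage, storage would have to double the bleeding time, which would probably require substantial cracking or loss of adhesion. Modest changes in pore size or stiffness are more likely.

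We should therefore expect the stored patches to stop bleeding clearly faster than TachoSil, in roughly half the time, perhaps with a small loss relative to fresh gel.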